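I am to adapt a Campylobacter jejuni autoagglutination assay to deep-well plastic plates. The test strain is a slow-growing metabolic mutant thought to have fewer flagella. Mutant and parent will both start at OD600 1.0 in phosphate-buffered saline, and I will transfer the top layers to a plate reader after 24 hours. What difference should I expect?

Slow growth is the obvious worry, but matching the starting densities takes care of unequal cell numbers.

What bothers me is inferring a partial loss from a finished process. An output that tops out early can stay high while its source dwindles. Cells stripped of most of their US28 receptor still signal strongly, probably because a little nearly saturates the pathway. The remaining flagella might similarly clear my wells, so I suspect a near tie that would make the mutant seem intact.

In glass tubes, Mueller-Hinton broth with 0.002% Tween-20 can show a partial defect at 24 hours when saline and plain broth show none. Plastic wells may behave differently. I will pilot all three media in plates beside glass tubes, with an aflagellate control. If both strains clear by 24 hours, I will add earlier readings from separate wells before fixing the conditions.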